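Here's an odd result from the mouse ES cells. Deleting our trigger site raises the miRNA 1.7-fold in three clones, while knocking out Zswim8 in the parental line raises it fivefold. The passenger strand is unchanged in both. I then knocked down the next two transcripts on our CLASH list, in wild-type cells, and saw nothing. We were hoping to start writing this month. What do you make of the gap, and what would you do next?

My best bet is that you have a real trigger and at least one more remains. With constant production and additive decay rates, your site accounts for about half of the ZSWIM8-dependent turnover. The unchanged passenger strand argues against increased production.

Your knockdowns don't exclude those two candidates. If they shared the remaining activity equally, removing either completely from wild-type cells would give only about 1.25-fold, and partial knockdown less. Repeat them in the site-deletion clones, singly and together, where there should be about threefold left to gain. Use CRISPRi or site deletion if knockdown is poor.

Alongside that, knock out Zswim8 in the deletion clones. Reaching the same fivefold ceiling places your site in that pathway, while a clearly different level suggests clonal variation or a separate effect. Pooled knockouts will be quickest, with parental cells treated alike.

If the candidates remain negative, rerank your CLASH list, especially if it is ordered by read count, which can bury triggers. Keep sites with a conserved seed match and extensive, conserved 3′ pairing, and sort by the predicted binding energy of the miRNA's 3′ region alone, trying UTR and noncoding sites before coding ones. This ranking may not hold everywhere, so check that your own site scores well.

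Start writing now. Three clones support the claim that this site contributes to the miRNA's degradation, and you needn't find every trigger to publish. The addition reviewers will most likely want is rescue with the wild-type trigger but not a 3′ pairing mutant.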